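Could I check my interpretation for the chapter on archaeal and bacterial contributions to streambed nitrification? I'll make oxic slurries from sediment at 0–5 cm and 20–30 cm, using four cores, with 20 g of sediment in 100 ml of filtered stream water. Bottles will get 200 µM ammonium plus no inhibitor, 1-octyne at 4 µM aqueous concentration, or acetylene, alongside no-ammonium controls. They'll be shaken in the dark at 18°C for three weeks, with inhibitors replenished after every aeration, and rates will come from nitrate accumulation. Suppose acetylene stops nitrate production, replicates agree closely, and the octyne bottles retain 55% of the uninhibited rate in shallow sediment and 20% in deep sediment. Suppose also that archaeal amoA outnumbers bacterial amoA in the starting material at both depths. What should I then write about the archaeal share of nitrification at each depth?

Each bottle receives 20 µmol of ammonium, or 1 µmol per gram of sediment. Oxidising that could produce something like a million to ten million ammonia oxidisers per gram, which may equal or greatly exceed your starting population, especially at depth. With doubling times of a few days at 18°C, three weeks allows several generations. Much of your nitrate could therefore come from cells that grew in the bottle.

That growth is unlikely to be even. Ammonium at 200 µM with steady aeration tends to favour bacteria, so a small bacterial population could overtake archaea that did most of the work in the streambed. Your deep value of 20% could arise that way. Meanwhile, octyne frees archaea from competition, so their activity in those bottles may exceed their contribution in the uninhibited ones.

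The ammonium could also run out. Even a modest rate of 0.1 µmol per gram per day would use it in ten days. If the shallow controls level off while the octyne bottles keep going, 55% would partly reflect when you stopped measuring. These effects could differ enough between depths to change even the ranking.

Taking rates from the early, linear part of the curves would ease those problems, but what shows that octyne actually stopped the bacteria? Acetylene blocks both groups, so it cannot tell us, and neither can close replicates or starting gene counts. Octyne is hydrophobic, and 20 g of sediment could take up enough to leave some bacteria active despite replenishment. The two depths may also differ in organic matter and bacterial strains. Your whole pattern could therefore arise from weaker inhibition in shallow sediment, with archaea contributing almost nothing.

Measure bacterial amoA at the start and end of every treatment at both depths. If it rises alongside nitrate under octyne but not under acetylene, bacteria have escaped, and that rate cannot be assigned to archaea.

Until inhibition is verified, I would write, “Nitrification resistant to octyne was 55% of the uninhibited rate in shallow slurries and 20% in deep slurries. These values may include bacterial activity, so they are upper bounds on the archaeal shares in these incubations and do not establish a trend with depth.”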